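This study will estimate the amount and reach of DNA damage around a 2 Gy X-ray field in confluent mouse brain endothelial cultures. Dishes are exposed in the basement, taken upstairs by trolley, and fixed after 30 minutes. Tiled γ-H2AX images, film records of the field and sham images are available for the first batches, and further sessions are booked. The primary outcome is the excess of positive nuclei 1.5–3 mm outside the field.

Bystander scores from dishes moved before fixation probably understate the undisturbed response, even millimetres from the field. Cells appear to regenerate the signal as they pass it on, so mixing likely dilutes the messengers above them more than it improves delivery. Sham subtraction cannot restore the loss, because shams have no radiation-induced signal.

The remaining sessions will therefore include two arms, each with its own shams. One will stay warm and motionless in unchanged medium at the irradiator, and the other will take the trolley route. Both will be fixed at 30 minutes.

We will place the border at two thirds of maximum film intensity. In each distance bin, the excess will be 100 × positive nuclei / total nuclei, minus the matched sham percentage. Handling bias will be the stationary excess minus the trolley excess over 1.5–3 mm. Absolute profiles will accompany border-normalised ones.

The stationary arm will supply the primary estimate. Earlier batches will be labelled probable underestimates and left unscaled, since evidence for the effect is limited and supports no general correction factor.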